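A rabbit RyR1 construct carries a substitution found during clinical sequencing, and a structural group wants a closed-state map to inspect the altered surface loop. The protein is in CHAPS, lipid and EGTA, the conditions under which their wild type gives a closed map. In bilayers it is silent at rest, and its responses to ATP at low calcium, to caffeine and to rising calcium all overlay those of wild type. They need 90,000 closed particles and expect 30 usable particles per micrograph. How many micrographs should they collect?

Each micrograph supplies p usable particles, of which a fraction f is closed. Collecting M micrographs therefore yields M × p × f closed particles, and reaching a target N requires M = N/(p × f).

The unknown is f, which depends on how stable the closed state is and how hard the preparation pushes against it. CHAPS with lipid probably pushes toward opening. That overturns a forecast from resting recordings when a mutation has weakened the closed state, a weakness that shows up as an exaggerated response to mild stimulation.

Here the stimulated responses match wild type, so there is no such sensitization. Wild type also remains closed in this very preparation. The same push acting on an equally stable channel should leave it closed, and the ordinary assumption that f is near one holds.

Substitution gives M = 90,000/(30 × 1) = 3,000 micrographs. The group should collect that number with their normal margin, confirm the gate from the inner helices during refinement, and compare the loop with their closed wild-type map.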